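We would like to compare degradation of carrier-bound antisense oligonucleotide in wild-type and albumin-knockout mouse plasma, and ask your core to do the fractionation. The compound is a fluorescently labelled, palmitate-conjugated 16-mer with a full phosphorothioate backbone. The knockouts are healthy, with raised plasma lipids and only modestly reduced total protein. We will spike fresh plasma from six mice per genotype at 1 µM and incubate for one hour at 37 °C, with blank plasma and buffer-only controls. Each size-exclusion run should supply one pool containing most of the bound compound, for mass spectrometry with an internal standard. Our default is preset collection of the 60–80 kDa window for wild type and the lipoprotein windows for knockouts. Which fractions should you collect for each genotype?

Each pool must contain most of the bound compound, so the windows depend on where that compound travels.

On entering plasma, the conjugate has two ways to bind. Palmitate associates with albumin and lipoproteins, while the phosphorothioate backbone binds many proteins independently of the lipid. In wild type, albumin at several hundred micromolar is a plausible main carrier. However, a bound, highly charged 16-mer may shift its elution earlier, and HDL may take a share.

In the knockout, raised lipids make transfer to lipoproteins plausible, but do not establish it. Albumin normally makes up about half of plasma protein, so a modest fall in the total implies that other proteins have increased. At 1 µM, the compound could be accommodated by even a minor one. Candidates include transferrin, near the albumin position, and larger globulins. Much of the compound could therefore elute outside the lipoprotein windows, even at 60–80 kDa.

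During incubation, cleavage may produce fragments with different carriers, and weak complexes may dissociate on the column. A preset window could thus select different subsets of the compound in each genotype, making redistribution look like altered degradation. An internal standard added to the pool cannot correct for discarded fractions, and neither control locates the carriers.

The label offers a direct way to locate the bound material, with blank plasma showing background and the buffer control marking unbound compound. Fluorescence follows only dye-bearing species, so integrity remains a question for mass spectrometry.

The core should therefore collect consecutive fractions across the whole run for both genotypes, then pool those covering most of the bound fluorescence in each run, whatever their apparent size. The one precaution is to check each pool's signal against the amount injected before submitting it as representative.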